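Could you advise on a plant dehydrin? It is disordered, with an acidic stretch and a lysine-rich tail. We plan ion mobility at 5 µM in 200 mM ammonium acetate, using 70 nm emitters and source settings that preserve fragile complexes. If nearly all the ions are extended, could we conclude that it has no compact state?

Unfolding in the source is the usual objection, but your gentle settings make that unlikely. I'd look at the ingredient that is abundant and never varied. Weak effects add up at such excess, and can suppress the very thing being sought. Some antibodies stain plant cell walls faintly in salty washes, probably because they bind less well, making their target seem scarce.

Your buffer could likewise hide a compact state by screening the acidic stretch from the tail. In a disordered protein compacted by such attraction, even ammonium acetate shifts ions towards higher charge and extended shapes. For your dehydrin that is a suspicion, but enough to withhold the conclusion.

Repeat at 20 mM without NaCl, keeping emitters and settings fixed. Sum the mobility distributions of all charge states, weighted by intensity. If screening is responsible, compact, low-charge ions should gain at 20 mM.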